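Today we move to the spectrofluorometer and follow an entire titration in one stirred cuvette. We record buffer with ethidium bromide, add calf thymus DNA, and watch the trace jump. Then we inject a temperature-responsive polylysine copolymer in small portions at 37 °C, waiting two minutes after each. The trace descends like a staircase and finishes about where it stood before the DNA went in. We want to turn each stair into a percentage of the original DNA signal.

For that we need a second cuvette. It is tempting to extend the starting baseline across the screen, but that baseline was recorded without polymer. If the polymer quenches ethidium, every injection lowers the floor, and a trace that returns to its starting height can still include plenty of light from DNA.

Fill the second cuvette with the same dye and buffer, replacing the DNA solution with buffer. Make exactly the same injections, at the same temperature, with the same waits and instrument settings. You now have a background for every stair. One blank at the end would not give you that.

Let us label the readings. Dye alone is B, and DNA with dye before any injection is D. After each injection, the DNA cuvette gives S and the companion gives P. Keep the added volume negligible, or obtain B and D at each step from buffer-only injections, so that you do not mistake dilution for quenching.

Next, calculate q = 1 − P/B at each step. Should it stay at zero within error, you may use the flat baseline. For PNIPAm-graft-PEG-block-polylysine it can approach one quarter, though support for that number is slim, and your companion cuvette is the better authority.

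Then convert each stair using 100 × (S − P)/(D − B). Try it with a baseline of 20 and a DNA reading of 120. If the trace ends at 20 while the companion ends at 15, then 5% of the signal remains where you thought there was none.

Plot these values and look for a plateau. Describe them as approximate relative dye accessibility, because our companion cannot mimic DNA-bound polymer or quenching of intercalated dye. Follow up with gel retardation for binding and light scattering for compactness. And if you ran only one cuvette, repeat with both before announcing complete exclusion.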